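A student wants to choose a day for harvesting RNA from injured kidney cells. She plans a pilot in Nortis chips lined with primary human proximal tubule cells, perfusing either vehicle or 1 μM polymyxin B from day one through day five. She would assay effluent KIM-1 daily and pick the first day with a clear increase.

**When can effluent KIM-1 mislead?** It can mislead with a compound not known to raise it, because some kill cells without a clear increase. Such experiments need counts of dead cells and total nuclei, even when the positive control works.

**Does that concern apply to her pilot?** It does not. Her treatment is polymyxin B itself, at a dose, over a period and in a device where KIM-1 does report its injury.

**How should she choose the day?** She should compare treated and vehicle chips daily, counting each chip as one replicate, and harvest at the first clear rise, as planned.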